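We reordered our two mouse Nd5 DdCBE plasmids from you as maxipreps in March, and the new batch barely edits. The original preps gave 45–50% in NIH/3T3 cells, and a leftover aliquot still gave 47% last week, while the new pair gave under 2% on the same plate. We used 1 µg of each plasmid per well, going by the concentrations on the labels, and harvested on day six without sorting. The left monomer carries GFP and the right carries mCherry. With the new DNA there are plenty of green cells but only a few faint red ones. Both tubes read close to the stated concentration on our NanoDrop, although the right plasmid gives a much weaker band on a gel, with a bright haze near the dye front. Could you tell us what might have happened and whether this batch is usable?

The right (mCherry) prep most likely contains a lot of RNA and little plasmid. RNA inflates NanoDrop readings and runs as a haze near the dye front. Your cells would therefore have received too little right monomer, and editing needs both.

Please don't use that tube as labelled. We're sorry for the trouble; send us the lot number and gel image so we can arrange a replacement. The left prep looks usable.

To confirm, measure both with a dsDNA dye assay such as Qubit, or check that RNase A removes the haze. Pairing each new plasmid with its old partner will test them individually.

Meanwhile, you could treat the right prep with RNase A, repurify it and transfect 1 µg by Qubit. If recovery is poor, retransform from your original aliquot.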